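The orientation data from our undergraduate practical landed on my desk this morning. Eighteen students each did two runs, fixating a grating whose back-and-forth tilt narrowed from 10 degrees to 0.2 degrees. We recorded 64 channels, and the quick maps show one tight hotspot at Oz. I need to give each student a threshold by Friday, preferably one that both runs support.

What I need is higher z-scores, even at the price of smaller voltages. The default whole-head reference leaves Oz carrying the background it shares with its neighbors. With a hotspot this tight, a local difference, essentially a Laplacian, should remove relatively more of that background than of the response.

Bad channels get repaired first. Then I'll reference to the mean of Oz, O1, O2, POz and Iz and use each student's best single channel, since those five now sum to zero. Improvement isn't guaranteed, so I'll see whether run-to-run agreement beats the default's.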